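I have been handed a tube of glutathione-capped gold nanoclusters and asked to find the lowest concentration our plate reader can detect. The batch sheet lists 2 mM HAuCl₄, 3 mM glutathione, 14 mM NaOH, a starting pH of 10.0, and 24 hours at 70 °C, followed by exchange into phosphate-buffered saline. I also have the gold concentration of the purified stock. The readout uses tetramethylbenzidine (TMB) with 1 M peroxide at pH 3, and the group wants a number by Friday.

Ordinarily I would take the stock as supplied and run a dilution series, which has the weakness that it can faithfully calibrate a needlessly slow catalyst. That happens when gold and glutathione are heated at their natural pH of about 2. Such clusters look normal in size and ligand content but have only around a thirtieth of the activity of those grown near pH 10.

This sheet, though, shows seven equivalents of NaOH per gold and a pH of 10.0 at the start. These clusters were grown in base, so the concern does not apply. The readout is already acidic, too. I have no reason to remake anything, and the ordinary calibration is right.

I will prepare twofold dilutions in triplicate, with plenty of cluster-free blanks, and follow absorbance at 652 nm. I will fit the initial straight portion of each trace, subtract the mean blank rate, and plot the result against gold concentration. The detection limit I report will be three standard deviations of the blank rates divided by the slope of that calibration line.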